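How much can a bump tell you about what is inside it? Neuroanatomists count swellings along nerve fibres in cat visual cortex as synapses. On the straight stretches between terminal clusters, however, many swellings hold mitochondria and no synaptic vesicles, so the count comes out too high.

Biochemists imaging purified septin proteins see evenly spaced lumps that look like parts of the protein. These are probably bacterial lipid carried through purification, and a chemical test is needed to decide. In both cases, different contents present one silhouette.

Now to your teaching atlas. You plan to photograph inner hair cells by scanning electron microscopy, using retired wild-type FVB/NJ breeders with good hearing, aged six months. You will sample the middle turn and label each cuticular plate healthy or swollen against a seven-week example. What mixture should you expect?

Your labels would also come from silhouettes, with a bulging plate in place of the axon's swelling or the septin's lump. Expect many false "swollen" labels. For unknown reasons, normal plates in this strain can enlarge and carry a small knob by about four months, and overhang their neighbours by six, despite good hearing. Your atlas would teach age as disease.

Unlike stray lipid, this mimic cannot be washed away. Since it is known from one colony, confirm it in yours by building wild-type panels for each age at the same cochlear position. Add transmission electron micrographs of radial sections, and caption the older form as normal where its interior is dense and unbroken.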